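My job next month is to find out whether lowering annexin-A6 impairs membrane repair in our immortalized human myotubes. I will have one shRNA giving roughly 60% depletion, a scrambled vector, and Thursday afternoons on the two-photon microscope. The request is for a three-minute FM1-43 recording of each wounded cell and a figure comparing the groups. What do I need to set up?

These curves arise because dye enters through the wound and lights up internal membranes until the hole closes. After partial knockdown, about half the curves drift upward or flatten very high, which tells me neither yes nor no. Yet about two thirds of wounded knockdown cells detach within an hour, versus about a tenth of controls. If I count only obvious dye failures, I risk underselling the effect. This comes from one line and one shRNA, and labs disagree, so I must see whether ours behave that way.

First I need myotubes, so I will compare fusion between the groups. Limited evidence suggests that transducing before differentiation blocks it. If fusion suffers, transducing about 8 hours into differentiation works. I will measure depletion by immunofluorescence, since a blot would include unfused myoblasts.

Next I will map targets and unwounded neighbors on gridded glass in both groups. The dose must spare most controls. A single 1.3-second scan of 1 square micrometer at 820 nm and 110 mW, in 2 mM calcium, works.

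Controls with and without calcium will give me starting boundaries. I will call low plateaus repaired, large continuing rises unrepaired, and everything else undetermined.

The step that matters most comes an hour after wounding, when I score every mapped cell as attached or missing. An empty position is a result and stays in my count. I will compare the fraction of wounded cells lost across independent experiments.

Lost cells might have died unrepaired, but poor adhesion or an off-target effect could also remove them. Before claiming a repair defect, I will check the neighbors, stain for viability, see whether unrepaired traces predict loss, and confirm with a second shRNA or a rescue.

Cleanly separated curves may be enough alone. If neighbors detach or dead cells stick, I won't rely on attachment. If the curves are ambiguous and the extra loss needs a wound, my figure will show loss, viability and all three dye categories.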